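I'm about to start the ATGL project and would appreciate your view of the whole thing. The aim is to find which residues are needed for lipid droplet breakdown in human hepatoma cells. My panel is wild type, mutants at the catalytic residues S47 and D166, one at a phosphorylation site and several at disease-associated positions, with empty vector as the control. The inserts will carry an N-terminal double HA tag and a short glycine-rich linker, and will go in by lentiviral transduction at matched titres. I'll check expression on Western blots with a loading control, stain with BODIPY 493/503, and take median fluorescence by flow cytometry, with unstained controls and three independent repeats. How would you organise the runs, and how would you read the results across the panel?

Active ATGL should shrink droplets and lower BODIPY fluorescence, so wild type versus empty vector sets your scale. Could the tag distort that? It's small, flexibly linked, away from the C-terminal droplet-binding region and shared by every construct. Serious interference seems unlikely, and would show up as wild type failing to lower the signal.

I'd go ahead, running the whole panel in each repeat with identical culture, staining and cytometer settings. Subtract unstained background and normalise to that run's empty vector. Expect S47 and D166 mutants near empty vector, or somewhat above. At comparable expression, wild-type-like values mean the substitution is tolerated, intermediate values mean partial function, and vector-like values identify residues needed for droplet breakdown.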